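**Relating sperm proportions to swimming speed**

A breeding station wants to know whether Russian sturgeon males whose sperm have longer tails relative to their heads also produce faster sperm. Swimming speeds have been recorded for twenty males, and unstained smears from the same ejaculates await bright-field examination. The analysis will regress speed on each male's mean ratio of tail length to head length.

Prepare these smears with Spermac, because the ratio requires an undistorted head and a fully visible tail on the same cell. After 5 minutes in the kit's fixative, air-dry the slides at 37 °C for 15 minutes. Pass them through A, B and C for 1 minute each, with a tap-water wash after every solution. Photograph the dry slides at 1000× and measure about 30 cells per male, assigning the acrosome to the head and the midpiece to the tail. Calculate each cell's ratio, then average within males.

The customary Diff-Quik can corrupt both terms. It swells the heads of this species despite fixation, and its faint tails are easily traced short. Shorter staining spares the head but leaves the tail nearly invisible, and eosin alone poses a similar dilemma. Treating all slides alike does not remove the bias, which passes straight into the regression.

Support for Spermac comes from limited work, so inspect a few slides first. Expect slender heads about 8 µm long and tails a little over 50 µm. Investigate rounded heads or much shorter tails before fitting any model.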